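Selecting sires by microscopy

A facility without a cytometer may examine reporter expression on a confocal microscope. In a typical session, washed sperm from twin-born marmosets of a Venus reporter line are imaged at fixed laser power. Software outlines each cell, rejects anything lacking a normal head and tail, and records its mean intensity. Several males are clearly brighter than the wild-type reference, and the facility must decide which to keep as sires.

The natural first move is to keep the brightest males, since the images show that the signal comes from sperm. However, a microscope detects protein, and inheritance requires DNA. Marmoset littermates exchange blood stem cells as fetuses, and a non-carrier with a transgenic twin can have fluorescent sperm. The twin's immune cells might supply the protein, but this is unproven, and observations are too sparse to define a safe intensity threshold.

Settle each male's status as follows.

1. Establish skin fibroblasts, then freeze, thaw and reculture them for five days or longer. Untreated skin contains blood-derived cells that may belong to the twin.
2. Verify depletion by confirming that identically treated cultures from females with male littermates lack SRY.
3. Amplify the transgene and a host gene from fibroblast and sperm DNA, beside known positive and negative samples.
4. Resolve faint or discordant results with purified sperm, since semen can contain immune cells.

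Retain males positive in both materials. A male negative in both is not expected to transmit, whatever his images show.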